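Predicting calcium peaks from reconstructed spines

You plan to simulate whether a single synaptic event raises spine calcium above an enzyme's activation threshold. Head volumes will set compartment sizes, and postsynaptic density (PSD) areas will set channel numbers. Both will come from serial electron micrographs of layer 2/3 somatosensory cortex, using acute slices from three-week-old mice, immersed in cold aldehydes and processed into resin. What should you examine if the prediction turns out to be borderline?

Examine head volume first. In such tissue, ice-cold 4% paraformaldehyde with 0.5% glutaraldehyde, followed by osmium and dehydration, yields heads about a fifth narrower than high-pressure freezing does. PSD length is not detectably affected. Your model may thus deliver the same calcium into just over half the space. Enlarging the whole mesh would wrongly add channels too.

1. Simulate the raw geometry. Repeat with head length and diameter multiplied by 1.22 and volume by 1.81, keeping the original PSDs. The volume factor assumes equal scaling in all directions and amplifies any linear error. Leaving PSD areas alone is an inference from their lengths.

2. If both runs fall on the same side of the threshold, report the raw run and stop.

3. Otherwise, test your own tissue, because findings vary among laboratories. Dissect several mice in medium verified as isotonic. Within minutes, fix half of each sample and high-pressure freeze half for freeze-substitution.

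4. On coded images, measure a few hundred head cross-sectional areas and PSD lengths per half. Divide the frozen median by the fixed median for each mouse, as the histograms will overlap in any case.

5. Keep raw values if the ratios sit tightly around 1. Continue if they shift consistently by more than their scatter. Add mice if neither applies.

6. Find the multiplier k on fixed head areas that minimizes χ² against the frozen distribution. Scale head length and diameter by √k and volume by (√k)³. Adjust PSDs separately, and only if their own lengths differ.

This matches the geometry to frozen tissue, but it is not proven to improve calcium predictions. Processing might shrink heads, or freezing might capture dissection swelling that fixation reverses, so call neither geometry native without a live reference.

Whenever activation depends on head size, report the raw and calibrated peaks together. If calibration is impossible, report the peaks at ×1 and ×1.81 volume.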